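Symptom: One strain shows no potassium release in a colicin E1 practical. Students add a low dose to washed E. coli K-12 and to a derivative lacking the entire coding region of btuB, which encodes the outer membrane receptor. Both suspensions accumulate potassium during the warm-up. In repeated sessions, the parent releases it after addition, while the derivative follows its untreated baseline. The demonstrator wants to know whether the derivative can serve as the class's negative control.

Action: Use it as the negative control. Extra caution is needed when a deletion only restricts the precursor supply for a receptor sugar, because leftover receptor may support almost full efflux, or when a control has been chosen from growth alone. Here the deleted gene encodes the receptor itself, and the strain is already repeatably negative at the electrode. Zero the traces at addition, subtract untreated drift, and divide the mutant's initial slope by the parent's. Report that efflux requires BtuB at this dose and over this recording period.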